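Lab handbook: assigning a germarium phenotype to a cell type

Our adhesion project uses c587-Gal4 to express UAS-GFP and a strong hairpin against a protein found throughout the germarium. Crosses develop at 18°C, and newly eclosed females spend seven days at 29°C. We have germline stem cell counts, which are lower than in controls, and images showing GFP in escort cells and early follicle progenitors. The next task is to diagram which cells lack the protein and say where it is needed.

Do not shade the diagram by copying the GFP. Gal4 activity too weak to give visible GFP can probably still supply enough hairpin to silence a gene, and c587 is also active in most larval somatic precursors of the ovary.

1. **Include cap cells in the predicted knockdown.** Expect their protein to be reduced or undetectable, even with our 18°C rearing. Draw strong depletion in escort cells, depletion in early follicle cells and no change in germ cells. Label the terminal filament "presumably retained, unverified."

2. **Stain for the protein on the schedule used for the counts.** Temperature changes the extent of depletion. Score GFP-negative cells too, identifying them independently of Gal4. PZ1444 labels cap and escort cells, which you can separate by position and shape.

3. **Compare each cell type with itself in controls.** Cap cells may start with less protein than escort cells. Calculate fraction remaining = (knockdown intensity − background) / (control intensity − background). Use germ cells as the staining reference, since cap cells may be depleted.

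4. **Repeat with independent hairpins, and stain unshifted females.** These checks show whether the map is reproducible and whether loss begins before the shift. Normal morphology at 18°C does not establish normal protein levels. Gal80ts can limit developmental knockdown, but it allows weak adult activity after warming.

5. **Assign the phenotype to all depleted cells.** If cap cells lose protein, the stem cell defect could arise in them, in escort cells or in both. Narrowing this down requires another driver or cell-specific rescue, also checked by staining.

The evidence for cap cell depletion is qualitative, covers few targets and does not prove adult driver activity. A weak hairpin or stable protein may spare these cells, so let your stain decide the final diagram.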